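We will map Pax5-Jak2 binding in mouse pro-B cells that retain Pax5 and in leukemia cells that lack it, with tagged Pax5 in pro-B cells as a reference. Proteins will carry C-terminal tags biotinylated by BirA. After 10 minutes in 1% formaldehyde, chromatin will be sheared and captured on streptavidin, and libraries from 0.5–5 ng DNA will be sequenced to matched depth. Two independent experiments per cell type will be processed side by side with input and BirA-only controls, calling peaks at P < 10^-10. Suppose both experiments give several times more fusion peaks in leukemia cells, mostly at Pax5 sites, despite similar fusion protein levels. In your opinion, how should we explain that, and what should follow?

I start with what this method relies on. It was established for abundant, sequence-specific factors in uniform cell populations, and needs efficient crosslinking, an accessible biotinylated tag and comparable chromatin recovery. The fusion keeps Pax5's paired DNA-binding domain, and both samples are closely related B-lineage cells, so those conditions seem reasonable.

Could preparation or low-input libraries explain the difference? Peak counts are sensitive to enrichment, and a poor library can push many sites below a strict threshold. But the pro-B samples would have to be consistently worse in both side-by-side experiments at matched depth. Input and BirA-only controls address background, and good recovery of tagged Pax5 would show that pro-B chromatin performs well. I think that explanation unlikely, though I wouldn't equate severalfold more peaks with severalfold greater occupancy.

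My reading is competition. Wild-type Pax5 occupies the shared sites in pro-B cells, and its loss lets a similar amount of fusion protein bind more of them. Because leukemia cells also differ in other ways, such as chromatin accessibility, I would next restore Pax5 in them and acutely remove it from pro-B cells, measuring fusion binding with spike-in normalization before cell identity changes. Binding should fall with restoration and rise with removal.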